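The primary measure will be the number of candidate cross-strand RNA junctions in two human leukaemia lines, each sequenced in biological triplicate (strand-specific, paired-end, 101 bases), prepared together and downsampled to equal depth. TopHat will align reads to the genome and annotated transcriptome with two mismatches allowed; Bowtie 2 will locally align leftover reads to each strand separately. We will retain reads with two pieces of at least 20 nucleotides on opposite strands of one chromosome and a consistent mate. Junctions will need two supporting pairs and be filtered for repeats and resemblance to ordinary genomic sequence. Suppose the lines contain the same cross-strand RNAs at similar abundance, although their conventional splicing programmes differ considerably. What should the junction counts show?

I first wonder whether different splicing could change the count indirectly, since only reads that TopHat leaves behind are searched. A line with more unannotated splicing might leave a larger pool. But TopHat can also discover ordinary junctions, and any it misses still have both pieces on the same strand. To be counted, such a read needs at least 20 bases misplaced on the opposite strand of the same chromosome, a consistent mate, a second supporting pair and survival through the filters. Inverted repeats are the likeliest route, and those are largely removed. This leakage would have to be both a sizeable share of the calls and unequal between lines, which seems unlikely. Conversely, a true cross-strand read with 20 bases on each side will rarely be absorbed by TopHat with only two mismatches, whichever isoforms the line expresses.

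I also consider template switching and hairpin priming during library preparation, which can make molecules that really do join opposite strands. These could contribute appreciably to the candidates, so I wouldn't treat every call as a real RNA. However, the libraries were prepared together from broadly similar cells, and different exon usage gives me little reason to expect a large change in the overall artefact rate. Equal depth and similar abundance also give real junctions similar chances of reaching two supporting pairs.

I expect similar candidate junction counts in the two lines, with any gap roughly on the scale of variation among replicates. The exact lists will overlap imperfectly because rare junctions cross the threshold by chance, but the different splicing programmes should not themselves produce a substantial difference in totals.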